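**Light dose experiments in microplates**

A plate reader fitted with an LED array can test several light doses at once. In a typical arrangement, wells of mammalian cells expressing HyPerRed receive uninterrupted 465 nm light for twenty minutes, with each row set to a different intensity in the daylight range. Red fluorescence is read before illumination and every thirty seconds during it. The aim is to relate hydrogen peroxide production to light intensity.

Raw readings can reverse the true order, because cumulative bleaching by blue light can outweigh the sensor's limited brightening. Expect a plateau of roughly two minutes followed by a decline, steepest in the most strongly lit row, even while peroxide accumulates. Evidence for this timing is limited, so measure it on your reader.

Include wells expressing peroxide-insensitive C199S in every row. Divide each well by its own pre-light reading to obtain f, then calculate R(t) = f_sensor(t)/mean[f_C199S(t)] within each row. Provided both probes bleach alike, R above 1 reveals peroxide as the sensor's smaller loss.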